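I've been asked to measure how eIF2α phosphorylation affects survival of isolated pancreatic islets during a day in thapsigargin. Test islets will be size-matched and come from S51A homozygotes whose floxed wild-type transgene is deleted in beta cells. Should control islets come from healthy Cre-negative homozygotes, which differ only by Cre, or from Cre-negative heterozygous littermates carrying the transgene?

The first option is tidy, but my only evidence of its normality comes from undemanding circumstances. Unequal systems can perform alike until they're pushed. I remember that overactive forms of the receptor ERBB4 can pass for normal after overnight starvation, then separate after a week of growth factor deprivation, possibly because cells relying on them gain an advantage.

Thapsigargin will be my push. If the transgene can't keep up, control islets will die too, and I'll undervalue the pathway.

I don't know that islets behave this way. However, rescued homozygotes that look well can develop lethal liver damage under endoplasmic reticulum stress. They probably lack enough wild-type protein, as ninefold liver mRNA gives only around 1.4-fold protein.

I'll take the heterozygotes, with their endogenous wild-type allele, and list rescued homozygotes separately as possible partial loss-of-function mutants. First I'll blot islet eIF2α and pilot both genotypes, with and without Cre, following phosphorylation, CHOP and death over the whole day.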